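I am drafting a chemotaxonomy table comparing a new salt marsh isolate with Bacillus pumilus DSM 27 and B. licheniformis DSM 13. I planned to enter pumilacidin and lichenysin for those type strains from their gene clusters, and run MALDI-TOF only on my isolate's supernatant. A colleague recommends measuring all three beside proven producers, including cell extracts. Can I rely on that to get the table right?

Yes, for establishing what is detectable under your conditions. Without it you would enter two false positives, since neither type strain shows its signature lipopeptide by MALDI-TOF despite having the genes. You could also miss pumilacidin in your isolate, as it appears mainly in surface extracts, while supernatants commonly show bacillibactin regardless.

Grow all three beside confirmed pumilacidin and lichenysin producers, measure both fractions at 24 and 72 hours, and verify peaks by fragmentation. Fill the table from those spectra, entering "not detected under these conditions" wherever the producer shows a compound and the tested strain does not.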